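Can using all the data make an estimate worse? Consider measuring how strongly people correct their aim after each miss. Early in a session they are still learning the apparatus, and their big, one-sided errors pull the fitted rate down. Isolating the settled trials removes that influence. Whenever unlike components feed one figure, the interesting one can be obscured.

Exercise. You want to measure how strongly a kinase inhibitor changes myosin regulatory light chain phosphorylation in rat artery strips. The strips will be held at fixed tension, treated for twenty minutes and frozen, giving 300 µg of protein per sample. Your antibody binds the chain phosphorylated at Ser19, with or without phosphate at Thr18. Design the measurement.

Solution. An ordinary blot would lump two phosphorylation states together, much as the fit lumps two phases. If the drug turns doubly phosphorylated chains into singly phosphorylated ones, they will go on binding, and the artery will seem less sensitive than it is. Whether this happens here needs testing. Unlike the learning trials, neither state should be discarded, because both describe the response.

Since an unchanged band could conceal opposite shifts, use the antibody for capture and let mass distinguish the forms. Choose a protease that leaves both sites and the epitope intact, and digest 100–200 µg. Add equal heavy standards for each phosphopeptide to all digests, capture on antibody beads, and elute for MALDI. Compare treated and control endogenous/standard ratios form by form, correcting with a separately captured unmodified peptide.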